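**When a screen finds nothing**

At 4°C, even a protein loosely associated with membrane lipid rafts resists detergent. At 37°C, even a firmly associated one dissolves. Strains can therefore look alike at both temperatures, yet separate near 20°C, where only the weaker association gives way. Any test run far from its tipping point can conceal a real difference.

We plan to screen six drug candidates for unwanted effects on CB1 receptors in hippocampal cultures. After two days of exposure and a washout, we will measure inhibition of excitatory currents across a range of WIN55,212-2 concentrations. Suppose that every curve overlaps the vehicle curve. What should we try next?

WIN, a high-efficacy agonist, resembles the cold extraction: weakened receptors may still pass, probably because few are needed. A damaging candidate could then be approved.

Unlike temperature, however, WIN concentration may offer no revealing middle setting. Its entire curve, EC50 included, can remain normal while CB1 impairment almost eliminates endocannabinoid signaling. Findings vary among laboratories, so check this directly. Retest the candidates with the endocannabinoid 2-AG at about 0.1–10 µM and the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz. Compare potency and maximal inhibition with vehicle-treated sister cultures, and flag any candidate that weakens these responses.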